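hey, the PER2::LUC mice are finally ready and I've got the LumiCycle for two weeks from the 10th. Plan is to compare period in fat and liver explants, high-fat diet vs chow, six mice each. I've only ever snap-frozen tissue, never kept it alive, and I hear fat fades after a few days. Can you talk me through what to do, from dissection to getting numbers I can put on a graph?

Culture both tissues in sealed 35 mm dishes for six or seven days. Fat often gives enough cycles, but practice on a spare mouse first. With 32 positions, run three mice per diet each week, with duplicates of both tissues.

- Prepare phenol red-free, low-bicarbonate DMEM with 10 mM HEPES, 2% B27, antibiotics and 0.1 mM luciferin, 1.2 mL per dish.
- Dissect at a consistent time, shortly before lights off, alternating diets. Collect aseptically into cold HBSS, keeping fat at room temperature, and plate within an hour.
- Cut liver into thin 2 mm pieces and fat into 3 to 4 mm pieces, always from the same lobe and depot. Avoid crushing them.
- Place each on a Millicell insert, which supplies oxygen and stops fat drifting. Seal with a coverslip and vacuum grease, then record at 36 to 37°C.
- In LumiCycle Analysis, exclude day one, subtract a 24-hour running average, and fit a damped sine over the same window, with at least three cycles.

If fat fades early in practice, try two or three pieces per dish. Fresh medium often revives it but resets the clock, so don't fit across a change.

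Average duplicates, plot one point per mouse, and compare diets within each tissue using Welch's t-test, reporting the difference and confidence interval. If you get only a few shallow cycles, the result may depend on the method, so also compare periods timed separately from peaks, troughs, and rising and falling baseline crossings. If the directions conflict, report the diet effect as unresolved.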